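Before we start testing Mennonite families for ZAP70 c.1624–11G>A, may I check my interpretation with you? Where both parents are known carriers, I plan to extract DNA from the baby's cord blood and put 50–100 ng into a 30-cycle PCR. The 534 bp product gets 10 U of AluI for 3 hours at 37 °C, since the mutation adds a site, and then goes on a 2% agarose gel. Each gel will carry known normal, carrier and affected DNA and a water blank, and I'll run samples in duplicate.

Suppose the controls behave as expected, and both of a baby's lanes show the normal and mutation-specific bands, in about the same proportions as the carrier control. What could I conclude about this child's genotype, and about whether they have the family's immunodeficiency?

If I imagine this call proving wrong despite good controls, the worst case is an affected baby whose cord blood contains maternal cells. The mother's normal allele would supply the normal band in both duplicates, and the control DNAs couldn't reveal it. But how much would that take? Contamination is usually around a percent or less, and even 10% maternal DNA would make only 5% of the alleles normal. I would see dominant mutant fragments and a faint normal band. Matching the carrier control would require a largely maternal sample, meaning a gross collection or labelling error, which is unlikely.

Incomplete digestion could also leave a normal-sized band in an affected child. However, 10 U for three hours is ample, the affected control digests properly, and an inhibitor would have to stall both duplicates at just the carrier ratio. I don't find that plausible.

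I would conclude that the baby is a heterozygous carrier of c.1624–11G>A. Because ZAP70 deficiency is recessive, the child is not expected to have the family's immunodeficiency, although they could pass the variant on. The result doesn't address unrelated immune disorders, so routine newborn screening still applies.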